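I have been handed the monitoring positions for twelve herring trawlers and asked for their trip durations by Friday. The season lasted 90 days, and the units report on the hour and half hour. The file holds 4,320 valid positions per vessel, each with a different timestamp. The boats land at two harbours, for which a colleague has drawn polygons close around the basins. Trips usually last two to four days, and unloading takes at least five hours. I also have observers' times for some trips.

A track can only be cut at a harbour polygon if the vessel left a record inside it. Units can fall silent in port even when they are obliged to transmit, and a silence spanning a whole call turns two trips into one. With data like that, I would have to infer the calls from distance, speed and gap length, check them against landings, and work out dock times from travel time.

Does that apply here? Ninety days at 48 reports a day makes 4,320, which is exactly what each vessel has. The timestamps are distinct, so every slot is filled. A five-hour unloading must leave about ten positions in the basin. There is nowhere for a call to hide, and the polygons will do.

My steps are these.

1. I will sort by vessel and time and run my routine screen for speeds above 14 knots, though the positions are already listed as valid.

2. I will label each position as inside or outside a harbour, plotting the polygons once to confirm that they cover the berths.

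3. A trip will start where a vessel goes from inside to outside and end at its next entry. I can put each boundary midway between the two records, since they are only 30 minutes apart. The polygons hug the basins, so travel from their edges to the dock is negligible.

4. I will drop apparent trips of about four records or fewer, which are typically just movements back and forth across the boundary.

5. I will subtract start from end and compare the results with the observers' times, allowing about an hour, or two reporting intervals. I will plot any disagreements, remembering that handwritten times can be wrong too.

Half-hourly sampling is ample for trips lasting days, so I will report the polygon durations as they stand.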